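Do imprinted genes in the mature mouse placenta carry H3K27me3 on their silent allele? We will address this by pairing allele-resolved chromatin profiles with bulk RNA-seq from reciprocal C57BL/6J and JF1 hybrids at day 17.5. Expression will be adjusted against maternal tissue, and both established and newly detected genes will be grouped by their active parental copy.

Passing the expression filters will not qualify a new maternal autosomal gene for either group. Some genes active in maternal cells bordering invasive trophoblast still look strongly maternal in late mouse placenta after bulk correction. Although a number could be imprinted, the dam's transcripts are probably responsible, so we might be seeking repressive marks on a paternal allele that is not silent. We will tabulate all such novel maternal calls as unresolved and omit them from the histone comparison unless their bias is demonstrated in fetal RNA.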